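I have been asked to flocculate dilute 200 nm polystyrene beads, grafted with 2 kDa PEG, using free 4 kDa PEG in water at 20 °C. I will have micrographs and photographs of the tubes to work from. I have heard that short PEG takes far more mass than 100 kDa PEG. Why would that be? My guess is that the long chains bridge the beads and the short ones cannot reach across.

My bridging guess doesn't hold. Flocs made with 100 kDa PEG at room temperature redisperse at 40–50 °C, whereas warming would strengthen hydrophobic bridges. Those flocs come from depletion, and short chains probably act the same way.

The gap itself looks large. A few mg/mL of the long polymer gives clusters, while 2–8 kDa chains appear to need perhaps 40–50 times that mass. The reason is unsettled. Short chains might slip into the grafted layer, where its repulsion would mask their attraction, but I can choose doses without knowing.

Merely doubling the long-chain dose could leave every tube dispersed. I'll make a 300 mg/mL stock and test final concentrations of 0, 15, 40, 80 and 150 mg/mL, beside 100 kDa PEG at 1, 3 and 6 mg/mL. I'll hold them at 20 °C and check both micrographs and sediment for up to two weeks. If only the long chains work, I'll try up to about 300 mg/mL from a stronger stock. Otherwise, I'll refine around the lowest dose that clusters.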